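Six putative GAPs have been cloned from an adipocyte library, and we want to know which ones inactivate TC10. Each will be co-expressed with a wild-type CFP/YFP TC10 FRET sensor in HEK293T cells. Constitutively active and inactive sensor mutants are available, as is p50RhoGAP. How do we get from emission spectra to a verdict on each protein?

Most people would trypsinize the cells and compare cuvette spectra. Consider what produces those numbers.

After blank subtraction, R = emission at 527 nm / emission at 475 nm rises with the share of sensor holding GTP. Identically prepared mutants mark its limits, so define position as P = (R − R_inactive)/(R_active − R_inactive).

A GAP can only switch off sensor that is on. Its largest possible effect is therefore about P × (R_active − R_inactive), taking P from sensor alone. Overexpressed TC10 sensor has P near one in attached HEK293T cells, but trypsinization alone brings it near zero. The possible effect then vanishes, however evenly the samples are handled.

It follows that GAPs must be measured in attached cells. Read the monolayers from below, confirm that P is high and p50RhoGAP lowers R, then compare candidates with sensor alone over three independent transfections.

A GEF's room is proportional to 1 − P, so screen activators in trypsinized cells. This behavior is established for one sensor and cell line. Elsewhere, measure P both ways first.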